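Three peaks, widely spaced and identical in mass, can come from pure histamine once it is tagged with pyrenesulfonyl chloride for chromatography. I gather that they are probably isomers formed on labelling. An analyst expecting one peak undercounts histamine and may credit some of it to another amine.

I've also been reading about removing protecting groups with hydrochloric acid. On a very electron-rich ring, this can swap a bromine for chlorine, probably by reversing the bromination, and proton NMR may miss the impostor. Each procedure makes an unplanned relative of the compound, which some respectable measurement can't tell apart.

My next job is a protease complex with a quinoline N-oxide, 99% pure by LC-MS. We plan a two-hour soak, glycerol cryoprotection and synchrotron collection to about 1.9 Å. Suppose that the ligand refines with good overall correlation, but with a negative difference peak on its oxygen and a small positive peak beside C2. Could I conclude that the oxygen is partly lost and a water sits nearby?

The purity figure describes my ligand before its own reactive step, which is irradiation. Overall correlation could be as blind as that proton NMR, since nearly every atom stays put. The reading can't tell me the product, but quinoline N-oxides are known to rearrange to 2-quolones under light, and the oxygen can migrate in crystals too, probably because of the X-rays. My lost oxygen and my new water could be one atom, and I'd be overlooking a ring nitrogen that now donates a hydrogen bond.

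So I couldn't conclude that yet. A negative peak alone suggests loss, but a positive partner 1.2–1.4 Å from carbon is too close for water and suggests migration. As with histamine, intact mass won't separate the forms. I'll calculate a simulated-annealing omit map without site waters, exclude a ring flip, and refine each isomer with its own restraints. Local peaks, oxygen B-factors and hydrogen-bond partners will decide, since R-free is too insensitive. I'll deposit the form that the map supports, and name the soaked compound alongside it.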